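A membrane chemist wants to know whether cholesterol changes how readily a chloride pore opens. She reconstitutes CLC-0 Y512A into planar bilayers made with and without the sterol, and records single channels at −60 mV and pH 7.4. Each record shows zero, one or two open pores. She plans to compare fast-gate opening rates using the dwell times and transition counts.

**1. Why could the complete records mislead her?**

Y512A still closes its slow gate frequently. That extra zero-current time lowers the apparent opening rate, so altered inactivation could resemble altered fast gating.

**2. Why is deleting obvious gaps insufficient?**

Some slow closures last under 200 ms and overlap the tail of the fast closures.

**3. What should she do?**

For each lipid mixture, she should fit the fast zero-current time constant and discard closures exceeding five times that value, often around 50 ms, along with their time and bordering transitions. Alternatively, she could use the much cleaner C212S.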